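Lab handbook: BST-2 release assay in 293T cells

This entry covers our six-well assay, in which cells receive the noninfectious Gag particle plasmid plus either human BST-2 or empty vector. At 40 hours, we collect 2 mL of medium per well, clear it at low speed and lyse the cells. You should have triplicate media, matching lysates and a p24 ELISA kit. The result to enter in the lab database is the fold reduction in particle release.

1. Set aside 200 µL of cleared medium, then spin 1 mL at 23,000 g for three hours. This separation matters most. BST-2 tethers particles but may let free capsid escape, so most p24 in its wells may be soluble. Medium differing about sevenfold can hold particle amounts differing about thirtyfold, even with tight triplicates and matched lysates. If soluble carryover is troublesome, ultracentrifuge through 20% sucrose instead.

2. Keep the supernatant and resuspend the pellet in 100 µL. Assay both alongside the input. Multiply concentrations by volumes, using 1 mL for the input, because resuspension concentrates the pellet.

3. Add the pellet and supernatant amounts, and repeat the separation if they fall clearly short of the input. A small pellet is easily aspirated, which makes restriction look too strong.

4. Record f = pellet amount / input amount for each condition. Results from different groups conflict, so check this whenever the system changes. Unspun medium is adequate only when the measured fractions are similar.

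5. Divide vector pellet p24 by BST-2 pellet p24. This equals the unspun ratio × f(vector) / f(BST-2). Adjust for lysate Gag before entering the result, so that lower expression is not mistaken for restriction. The value reflects particle numbers only if particles contain comparable amounts of Gag.

6. Blot twofold dilutions of the vector pellet beside the BST-2 pellet. The dilution giving matching capsid bands provides a second estimate. Inspect the precursor bands too, since many kits respond weakly to uncleaved Gag.

7. If no medium remains to spin, label the entry "fold change in supernatant antigen." Note that the particle effect is probably this large or larger, perhaps by severalfold. Do not apply a standard multiplier or calculate a percentage retained, because the soluble share is unknown.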